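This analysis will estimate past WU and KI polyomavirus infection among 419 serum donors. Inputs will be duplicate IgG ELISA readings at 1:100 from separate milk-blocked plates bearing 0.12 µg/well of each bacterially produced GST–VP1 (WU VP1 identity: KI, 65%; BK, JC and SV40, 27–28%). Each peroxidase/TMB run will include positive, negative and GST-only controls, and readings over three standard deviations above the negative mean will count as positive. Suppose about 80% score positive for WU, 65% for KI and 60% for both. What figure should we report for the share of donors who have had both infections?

I start from what GST–capsid ELISAs rely on in papillomaviruses and the older polyomaviruses: the bacterial protein must display native surface epitopes, and those must be largely type-specific. VP1 generally folds into pentamers without other viral proteins, so I expect the first property to carry over.

The second needs more thought, since WU antibodies binding KI VP1 would make one infection look like two. BK and SV40 cross-react appreciably, but share over 80% identity. At 65%, with differences expected to concentrate in the exposed loops that dominate antibody responses, I expect little cross-reaction.

Does the overlap suggest otherwise? Independent infections would give 0.80 × 0.65, or 52%, double positives. The extra eight points could readily come from shared dependence on age and exposure. Also, 20% react only with WU and 5% only with KI, so the antigens are distinguishable. These totals cannot prove specificity, but they give me no reason to discount the overlap. Preincubating some double-positive sera with each soluble VP1 would confirm it directly.

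I would report about 60%, with a 95% sampling interval of roughly 55–65%, as having serological evidence of both infections.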